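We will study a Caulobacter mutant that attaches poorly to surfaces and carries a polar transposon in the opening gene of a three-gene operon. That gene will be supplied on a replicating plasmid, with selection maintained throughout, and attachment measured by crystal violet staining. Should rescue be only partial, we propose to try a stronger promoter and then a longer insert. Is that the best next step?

Plasmid loss is the usual suspect in weak rescue, but continuous selection makes it unlikely.

Both fallbacks, however, retain DNA that duplicates the disrupted site. Duplicated sequence allows recombination, which can restore functions that were never deliberately supplied. Partial attachment might therefore come from cells in which a crossover has reactivated the two later genes. A stronger promoter could drive those genes harder, and a longer insert would offer more room for crossovers, so an improvement might only strengthen a false attribution.

A single-gene plasmid can restore downstream expression, probably by recombining, and consistency among transformants doesn't exclude it. This is unestablished in Caulobacter, so test before optimising. Measure both later transcripts in the attachment cultures, against wild type, mutant and empty vector. Examine the complemented clones by junction PCR and with primers outside the insert. If downstream expression has returned, your next step should be an unmarked in-frame deletion, complemented from a distant site with minimal shared sequence and checked again for expression.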